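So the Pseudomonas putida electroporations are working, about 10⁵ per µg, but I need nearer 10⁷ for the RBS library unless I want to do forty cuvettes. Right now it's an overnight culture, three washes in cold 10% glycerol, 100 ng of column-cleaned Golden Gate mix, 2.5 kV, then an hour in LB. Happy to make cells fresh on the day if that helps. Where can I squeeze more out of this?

The biggest gain will probably come from passing the library through E. coli first, because only a fraction of a Golden Gate mix is finished, closed plasmid. Electroporate it into commercial high-efficiency cells such as DH10B, collect at least ten times as many colonies as variants, and miniprep the scraped plates. You can then put 0.5 to 1 µg of supercoiled DNA into each cuvette. Growing on plates at 30 °C helps limit selection against strong RBSs.

Next, switch to fresh cells washed in sucrose at room temperature, which generally suits Pseudomonas better than cold glycerol. Wash 6 to 10 mL of culture two or three times in 300 mM sucrose and resuspend in 100 µL per cuvette. Overnight cultures often work well this way, but compare one with 50 mL harvested at an OD600 of about 0.5. Keep 2.5 kV for a 2 mm gap, with 25 µF and 200 Ω, or use about 1.3 to 1.8 kV for 1 mm. Add 1 mL of SOC immediately and shake at 30 °C for 90 minutes to two hours. Much longer mostly multiplies siblings.

Before committing the library, test 10 ng of supercoiled vector in both the old and new preps, alongside your assembly mix. If the vector is far better than the mix, the DNA is your limit. If both stay poor, suspect restriction, particularly outside KT2440, and test plasmid isolated from your own strain. A large jump would justify a restriction-deficient host, or conjugating the library in if the vector has an oriT.

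You may not need the full 10⁷ per µg. Forty of your current cuvettes give about 400,000 colonies, which a single cuvette would match with 500 ng at 10⁶ per µg. High DNA loads can put several variants in one cell, so sequence a dozen colonies and reduce the DNA if you see mixed RBS traces.

If bias in E. coli rules out that step, pool several assemblies, elute in 10 µL of water, and use the sucrose cells directly.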